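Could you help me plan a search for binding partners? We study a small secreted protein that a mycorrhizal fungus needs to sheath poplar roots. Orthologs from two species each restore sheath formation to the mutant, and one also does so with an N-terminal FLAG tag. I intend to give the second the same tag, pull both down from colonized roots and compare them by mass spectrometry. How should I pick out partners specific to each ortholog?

A pull-down list records whatever binds the tagged molecules, whether or not those molecules work. An inactive bait could therefore lose partners and make the other ortholog look specialized. Among small secreted fungal proteins, one tag design can leave an ortholog active while disabling its counterpart, which can still arrive in the proper compartment. Recovering plenty of bait will not reveal that.

1. Put the new fusion into the mutant, with the same signal peptide and regulatory sequences as its untagged version.
2. Score sheath formation in about three independent lines, alongside the untagged complement, the empty-vector mutant and the wild type. A usable bait should rescue about as well as the untagged protein.
3. If rescue fails, compare tagged and untagged protein in culture supernatants. Address expression when the fusion is scarce. When it is plentiful, the first thing to try is a different tag or position.

Book the mass spectrometry once both baits rescue. Then measure each bait's enrichment over its own untagged control, and compare those enrichments to shortlist ortholog-specific partners.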